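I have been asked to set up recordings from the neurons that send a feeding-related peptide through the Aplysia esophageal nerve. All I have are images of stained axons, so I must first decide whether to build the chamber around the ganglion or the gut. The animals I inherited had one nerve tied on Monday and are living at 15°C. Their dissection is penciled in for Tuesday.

I will move dissection to Thursday, 72 hours after surgery. Tuesday assumes that transport piles peptide against the thread, which may not happen, and even Wednesday is unreliable. I need time for disconnected axons to lose their staining, probably through degeneration. Against the untied nerve, a faded ganglion segment sends my electrodes toward the gut, and a faded gut segment sends them centrally. No change settles nothing. Support for this interval is slim, so I will keep a spare animal longer before committing to a chamber.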